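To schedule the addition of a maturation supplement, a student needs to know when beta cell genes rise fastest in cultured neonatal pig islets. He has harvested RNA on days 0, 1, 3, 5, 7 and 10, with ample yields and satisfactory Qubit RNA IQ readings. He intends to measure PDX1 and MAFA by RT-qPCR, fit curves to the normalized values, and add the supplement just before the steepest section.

Each Ct reflects the number of molecules that remain intact enough to be copied. Fresh islet preparations carry acinar cells, whose RNase is the likely cause of heavy early damage. These cells largely disappear by day 3, so RNA survival improves just as the islets mature.

Let N be a transcript's true abundance and f its amplifiable fraction. With fractional primer efficiency E, the signal crosses threshold when N × f × (1 + E)^Ct reaches a fixed amount. A delay of d cycles therefore means (1 + E)^d times less template, or eightfold for three cycles at perfect efficiency.

Dividing by a reference gene gives the true ratio multiplied by f(target)/f(reference). Transcripts degrade unequally, so this factor can change with time, and the steepest section may simply mark improving RNA.

He thus needs an independent measure of damage. IQ relies on dye binding and can stay high in badly degraded RNA, whereas electrophoresis displays fragment sizes and yields an RNA integrity number (RIN). This leads to the following procedure.

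1. Note acinar contamination at each harvest. Treat days 0 and 1 as degraded, with RIN around 2 to 3, until shown otherwise.
2. Measure RIN on every sample before reverse transcription. Without an instrument, seek sharp, unsmeared 28S and 18S bands on a denaturing gel.
3. Require comparable integrity across days. Regard 7 or above as good, 5 to 7 as doubtful and below 5 as poor.
4. Plot raw reference Ct against RIN at equal input to check the cutoff. The evidence against IQ is limited, so compare IQ too, including the best and worst samples.
5. Drop or recollect failures, fitting from about day 3 if necessary. Essential early points need short amplicons and remain exploratory.
6. Report RIN and exclusions by day.

A curve starting on day 3 can guide supplementation only from that day onward.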